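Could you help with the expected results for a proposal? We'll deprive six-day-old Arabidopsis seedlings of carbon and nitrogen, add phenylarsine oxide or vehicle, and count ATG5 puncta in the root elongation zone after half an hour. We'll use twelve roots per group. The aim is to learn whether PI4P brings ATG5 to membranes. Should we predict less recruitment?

Your aim concerns binding, but your measurement concerns local brightness. Whenever detection takes more than binding, bound material can be scored as absent. Some cortisol sensors illustrate this: their DNA still holds the hormone at temperatures where the output is flat, probably because capture no longer reshapes it.

ATG5 similarly has to do more than bind, since it must cluster enough to stand above the cytosol. Falling counts could persuade you that recruitment needs PI4P when a later step has failed.

Predict far fewer puncta, but more ATG5 in the membrane fraction, with ATG18 retained and less lipidated ATG8. That pattern is particular to this treatment, and the explanation, tiny stalled membranes, remains an inference.

Add fractionation of identically treated roots to the proposal. Spin cleared, detergent-free extracts at 137,000 × g for 20 minutes, blot all fractions and the lysate, and normalize pellet ATG5 to PIP2;7. Measure ATG8–PE separately on a 6 M urea gel, identifying it by its absence from an atg5 null. Name the step from those measurements, and seek genetic confirmation before attributing it to PI4P.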